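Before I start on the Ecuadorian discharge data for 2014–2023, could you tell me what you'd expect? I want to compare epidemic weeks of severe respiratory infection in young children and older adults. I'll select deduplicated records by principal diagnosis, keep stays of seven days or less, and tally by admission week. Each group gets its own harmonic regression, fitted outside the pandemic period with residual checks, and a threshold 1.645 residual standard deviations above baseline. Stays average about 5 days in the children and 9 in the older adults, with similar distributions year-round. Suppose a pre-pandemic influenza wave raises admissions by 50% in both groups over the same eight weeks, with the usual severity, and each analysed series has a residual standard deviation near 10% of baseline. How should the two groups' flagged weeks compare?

My first concern is that the seven-day limit treats the groups differently. With average stays of 5 and 9 days, it might keep roughly four fifths of the children but only about half of the older adults, depending on the distributions. That discards many epidemic admissions, so I need to check whether the loss cancels.

Each group is compared with its own baseline, built from records filtered in the same way. If half of older adults qualify, a baseline of 200 admissions becomes 100, and an epidemic count of 300 becomes 150. The rise is still 50%. Cancellation would fail if the wave lengthened stays, and to sink the signal to the threshold, the retained fraction would have to fall by about 22%, since 1.1645 divided by 1.5 is about 0.78. With usual severity and similar stay distributions year-round, I see no reason for such a shift. Tallying by admission week also prevents longer stays from delaying the older adults' curve.

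I also wonder whether smaller retained counts make the older series noisier. They could, but the 10% residual standard deviation already describes each analysed series, so that cost is included. Both thresholds sit about 16.5% above baseline. A 50% rise is five standard deviations above baseline and about 3.4 above the threshold, leaving little chance of missing a week even if the scatter grows somewhat with the counts.

I would therefore expect both groups to be flagged in essentially the same eight weeks, with no systematic delay or shortening in older adults. Outside the wave, about 5% of weeks in each series may cross the threshold by chance, and those need not coincide. The filter will understate absolute burden more in older adults, but it should leave this timing comparison intact.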